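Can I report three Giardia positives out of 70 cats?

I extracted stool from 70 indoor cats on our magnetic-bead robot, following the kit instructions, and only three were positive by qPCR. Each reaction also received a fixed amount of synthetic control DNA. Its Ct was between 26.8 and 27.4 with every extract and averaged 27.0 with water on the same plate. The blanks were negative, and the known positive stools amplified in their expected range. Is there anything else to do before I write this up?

Report three of 70, or about 4%, with a binomial confidence interval, and keep your extraction as it is. Direct bead extracts of cat feces can hide infections by inhibiting PCR, and washing the stool in chloroform:methanol before lysis can help when they do. That problem appears as a control Ct more than one cycle later with extract than with water in the same run. Your largest delay is 0.4 cycles, so these extracts are uninhibited. Your known positives also support adequate extraction. Read the other 67 as Giardia not detected.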